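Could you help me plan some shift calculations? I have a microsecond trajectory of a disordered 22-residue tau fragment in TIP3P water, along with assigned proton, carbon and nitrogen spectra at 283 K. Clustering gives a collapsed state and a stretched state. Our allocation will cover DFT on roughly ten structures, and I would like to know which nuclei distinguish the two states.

Most people would first keep the nearest waters, because they improve absolute amide proton shifts. Here you should use continuum solvent alone. Every snapshot traps a different water arrangement, and with five per state the resulting scatter can erase most of the separation. A constant continuum error disappears when you subtract the states, while scatter remains.

1. Pick a representative frame for each state and its four nearest matches, within about 2 Å RMSD.
2. Relax each peptide with PM7 inside a frozen first water shell, then delete every water.
3. Run UCBShift-X, SPARTA+ and PPM. They cover fewer nuclei than DFT but cost little and may separate your states better.
4. Calculate GIAO shieldings with ωB97X-D3/cc-pVDZ in COSMO (ε = 78.4). Changing the functional or basis is unlikely to improve separation. If the peptide is too large, treat each residue in a capped fragment containing all residues within 4 Å.
5. Convert with δ = σ(reference) − σ + δ(reference).
6. Calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is the standard deviation within a state. Include every nucleus, because atom type does not identify the useful ones.
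7. Accept S above 3.29, meaning under 10% overlap for Gaussians of equal width, and favor nuclei that several methods flag.

Expect most nuclei to fail, and inspect the numerator and denominator to see why. Be careful with amides that trade a water hydrogen bond for an internal one, since their error may not cancel. Your spectra average over the whole ensemble, so use them only to spot systematic offsets.

Better separation does not prove greater accuracy. Support for this approach is narrow and other labs' results are mixed, so repeat a few fragments with waters retained and compare the scatter yourself.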